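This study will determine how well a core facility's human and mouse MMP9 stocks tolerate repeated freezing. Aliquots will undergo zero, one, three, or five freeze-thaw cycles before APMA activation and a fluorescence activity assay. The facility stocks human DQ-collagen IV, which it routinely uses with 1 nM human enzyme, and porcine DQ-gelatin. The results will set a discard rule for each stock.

Measure both stocks on DQ-gelatin. At 1 nM, active mouse MMP9 reportedly leaves human collagen IV at blank level, so undamaged aliquots could appear ruined.

Read 25 µg/ml gelatin for 30 minutes, starting with 0.25 nM human or 1 nM mouse enzyme. Where rates scale with concentration, calculate (sample slope − blank slope) / enzyme concentration, then normalize to that stock's zero-cycle value.

Because the collagen evidence is limited, test zero-cycle aliquots on both substrates. Expect only human MMP9 to raise the collagen signal, and discard no mouse stock on that basis.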